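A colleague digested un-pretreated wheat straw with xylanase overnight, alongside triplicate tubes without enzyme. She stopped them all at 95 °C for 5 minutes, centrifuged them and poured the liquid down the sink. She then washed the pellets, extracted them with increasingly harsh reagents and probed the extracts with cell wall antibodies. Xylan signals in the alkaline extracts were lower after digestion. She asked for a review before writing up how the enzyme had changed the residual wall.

Her heat stop is suitable. Heating becomes a concern when the liquid from un-pretreated biomass is profiled, because dissolved arabinogalactan and rhamnogalacturonan-I can lose much of their signal, probably by precipitating with attached proteins. She discarded that liquid. Her measurements come from washed, un-pretreated solids, whose profiles change very little with brief heating. She can keep the usual procedure, which also inactivates an ordinary heat-sensitive xylanase before the long extractions.

For this batch and any repeats, the steps are as follows.

1. Incubate equal masses of straw with and without enzyme, in replicate, using the same buffer, time and temperature.
2. Heat all tubes at 95 °C for 5 minutes, so that they share a defined endpoint.
3. Centrifuge and wash the pellets equally, so that soluble digestion products do not carry into the first extract.
4. Take every pellet through the same extraction series at the same ratio of reagent to solid. Neutralize the alkaline extracts, and dialyze all extracts to remove the reagents.
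5. Measure total sugar in each extract and record the yield per gram of straw.
6. Dry 300 ng of glucose equivalents onto each well, block, and run the antibody panel with the usual background wells.
7. Compare each digested extract with the matching no-enzyme extract, judging differences against the spread among replicates.

Equal sugar loading means that her signals describe the composition of each extract. She should therefore present the extraction yields beside them before saying how much material left the wall. Provided the decrease exceeds replicate variation, she can report that xylanase treatment depleted those xylan epitopes in the alkali-extractable fraction. There is no reason to repeat the digests with a different stop.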